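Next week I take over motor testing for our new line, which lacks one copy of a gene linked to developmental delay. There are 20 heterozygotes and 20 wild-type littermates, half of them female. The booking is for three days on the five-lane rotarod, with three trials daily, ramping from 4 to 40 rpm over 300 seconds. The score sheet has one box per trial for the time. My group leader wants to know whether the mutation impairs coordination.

Most people would write the fall time in that box, or stop the clock when a mouse first clings on and goes around. Either could mislead me. Fall time mixes keeping pace with hanging on, so mutants that merely let go sooner would look uncoordinated. Stopping at the first revolution would throw that real difference away. I need both times from the same trial.

I will redraw the sheet. When a mouse completes its first full passive revolution, I will note the time and leave it on the rod with the clock running. I will count every rotation and stop only at a fall or 300 seconds, marking trials that had no rotation or hit the limit. I cannot follow five lanes that closely, so I will film them.

Walking time is the time to the first rotation, or the whole trial if there was none. Remaining time is total time minus walking time, even if the mouse starts stepping again.

I will analyze all three times and the rotation count by genotype and sex, treating trials as repeated measures. The differences in mean walking and remaining time sum to the total difference, so I can see where any gap arises. If remaining time is often zero, I will bootstrap confidence intervals by resampling whole mice.

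Shorter walking would fit impaired coordination. Similar walking with fewer rotations and earlier falls would suggest less ability or motivation to hold on. I can only call walking unaffected if its interval excludes a meaningful deficit. Learning gets its own comparison, based on improvement across trials.

I also need to weigh everyone, since heavier mice may cling less well, and test grip before suggesting weakness. If many trials reach the limit, I will add an 8 to 80 rpm ramp. How often lines differ mainly in holding on is not well established, but these records will tell me about ours.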